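In TR-FRET assays of recombinant huntingtin(1–97)-Q46 aggregates, the MW8/MW8 antibody pair detects nothing below roughly 40 nM and spans about two log units. All concentrations here are monomer equivalents. If you dilute to 10 nM to avoid antigen excess (the hook effect), expect a blank reading from a sample that contains aggregates. At 1 µM, the same assay tracks aggregation through to its plateau.

Switching to 4C9/4C9 still leaves a limit near 20 nM, and that pair also responds to cleaved Q16 and somewhat to uncleaved fusion protein. Picomolar sensitivity belongs to the washed electrochemiluminescence (MSD) format, where MW8/MW8 detects the same aggregates at over a thousandfold lower concentration. A possible explanation is that FRET needs two antibodies bound close together and is read against unbound label, although antibody dose and labels could also contribute.

Low nanomolar samples are still right for aggregates in MSD, so use that format when material is scarce. They also suit soluble mutant huntingtin in 2B7/MW1 TR-FRET, which works at 1 nM.

One working TR-FRET recipe combines 5 µl of sample with 1 µl of mix containing 1 ng MW8-terbium and 10 ng MW8-d2, read after one hour at room temperature. Scale the antibodies with well volume to preserve their concentrations, giving about 3.3 ng and 33 ng for 20 µl.

The limit is not established for true exon 1 ending at residue 90, other repeat lengths, tissue-derived aggregates or other antibody doses, so let a titration set the concentration in those cases. The same plate checks for a hook, whose onset is also unknown. Dilute your aggregates twofold from about 2 µM to below 10 nM, in replicate, beside buffer blanks, uncleaved fusion protein and cleaved Q16. Take the blank mean plus three standard deviations as your detection threshold. If dilution raises the signal, work below that peak. To follow a loss of aggregates, make sure the smallest remaining fraction you need to measure stays several times above the limit.

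For recombinant aggregates in MW8/MW8 TR-FRET, plan on several hundred nanomolar to 1 µM, high in the proportional part of that curve. Try about 500 nM final first, for example by diluting a 10 µM stock tenfold and combining 10 µl with 10 µl of mix containing the scaled antibody amounts.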